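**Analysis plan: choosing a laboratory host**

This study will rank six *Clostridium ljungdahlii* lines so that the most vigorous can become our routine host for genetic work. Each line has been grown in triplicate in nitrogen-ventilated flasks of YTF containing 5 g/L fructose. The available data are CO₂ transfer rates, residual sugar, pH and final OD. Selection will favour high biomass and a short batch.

Ranking endpoints directly is customary, but in YTF it risks ranking tolerance of iron shortage, which can double batch time and forfeit around two-fifths of the biomass. Tight replicates and exhausted fructose do not exclude this.

We will therefore flag CO₂ rates that level off before sugar depletion, without assuming that pH is responsible. Each line will be regrown from a single preculture with and without 20 µM added iron(II), because the response is poorly established across strains. Rankings will use a common iron dose at which every line's rate rises until its fructose is spent.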